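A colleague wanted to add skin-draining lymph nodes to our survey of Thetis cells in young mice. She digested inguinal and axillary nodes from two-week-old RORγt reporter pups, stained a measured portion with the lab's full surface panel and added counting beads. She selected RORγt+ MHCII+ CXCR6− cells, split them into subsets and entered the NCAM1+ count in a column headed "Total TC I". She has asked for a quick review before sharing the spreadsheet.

The column currently contains RORγt+ TC I, which may be well short of the total. Of all Thetis cells, TC I are the poorest expressers of RORγt. In mesenteric nodes at this age, a reporter gate can be expected to miss between two fifths and half of them. That proportion cannot be assumed for skin-draining nodes, so she should regate and validate the result instead of multiplying by two.

She can start with her existing files.

1. She should return to live singlets and select CD45+ events.
2. She should clear out cells staining for CD19, B220, TCRβ, TCRγδ, NK1.1, Ly6C or CD88, together with Siglec-F-high cells.
3. She should exclude lymphoid tissue inducers by their CXCR6 expression.
4. With the RORγt gate deleted, she should draw an MHCII-high region. Overlaying her original TC I will show where it belongs.
5. She should accept every NCAM1+ event in that region, using a control stained with everything except NCAM1. This marker distinguishes the cells from conventional dendritic cells.
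6. She should multiply those events by the ratio of added to acquired beads, then divide by the proportion of the sample she stained.

A non-reporter pup will let her split the final population into positive and negative fractions, both of which belong in the spreadsheet for every mouse. If virtually no negative cells appear, she should first make sure the old gate is really gone.

Because this is a different site, the added cells need their identity confirmed. AIRE staining would be supportive, although TC III also express it. Sorting and sequencing them would be more convincing. Crossing in an RORγt-Cre fate map would be a poor investment, as it leaves most reporter-negative TC I unmarked, and an RORγt antibody is unlikely to detect so little protein.

Her original column remains useful for comparison with published counts once it is renamed "RORγt+ TC I".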